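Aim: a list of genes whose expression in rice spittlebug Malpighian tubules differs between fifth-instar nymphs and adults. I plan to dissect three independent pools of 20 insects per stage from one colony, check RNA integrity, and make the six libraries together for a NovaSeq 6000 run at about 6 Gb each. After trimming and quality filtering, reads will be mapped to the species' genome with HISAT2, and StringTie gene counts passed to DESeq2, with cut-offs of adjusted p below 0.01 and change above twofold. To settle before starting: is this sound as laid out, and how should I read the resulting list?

Let's follow a tubule from the plant to the lysis buffer. In a nymph, it is handling a steady stream of dilute xylem fluid and secreting material for the foam. When we lift the insect out, feeding stops and its surface begins to dry. Could we end up measuring that disturbance? Fluid transport can change within minutes, but mostly through hormones acting on existing proteins. Widespread twofold changes in mRNA would take roughly tens of minutes to hours. If we take insects from the plant a few at a time and stabilise each set of tubules immediately, a few fast stress transcripts may move, but the stage programme will still be there.

Now suppose our tubule belongs to a nymph nearing its final moult. It is already responding to ecdysteroids, so it could blur the comparison or add moulting genes. To dominate the list, such animals would have to contribute heavily to all three pools. That is unlikely with 20 feeding nymphs per pool, and a signal from one odd pool will struggle to pass our cut-offs.

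So the plan is sound as laid out. We have independent pools, libraries made together, and roughly 20 million read pairs each if we use paired 150-base reads. We should give DESeq2 unnormalised counts and record adult age and sex. We then read the list as genes whose share of whole-tubule RNA differs substantially between stages in this colony, whether through regulation within cells or changes in the size of tubule regions. We would expect secretory genes to be prominent in nymphs, since adults stop making foam. Those are candidates for localisation and knockdown, while genes absent from the list may still differ modestly or within one small segment.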